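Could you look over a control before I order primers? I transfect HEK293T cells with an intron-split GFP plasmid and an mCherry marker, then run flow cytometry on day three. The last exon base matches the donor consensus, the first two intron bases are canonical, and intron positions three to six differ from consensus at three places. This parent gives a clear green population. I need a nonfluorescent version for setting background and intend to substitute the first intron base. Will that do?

Yes, go ahead with the single substitution.

That design fails when a transfected reporter has consensus sequence on both sides of the donor dinucleotide. Those flanks probably keep U1 bound well enough that, with many plasmid copies, a change at either donor base still leaves plenty of green cells. Such reporters need two hits to go dark.

Your intron already departs from consensus at positions three to six, so it lacks that support. A donor substitution beside an altered flank should turn it off, as you expect.

Make the mutation and verify the plasmid by sequencing. Transfect mutant and parent in parallel with equal amounts of DNA and the same mCherry marker, and include a marker-only well. On day three, gate on live, single, mCherry-positive cells and apply one GFP threshold to every sample. Record both percent positive and intensity. The mutant should overlap the marker-only well, and once that routine check passes, you can use it to set background.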